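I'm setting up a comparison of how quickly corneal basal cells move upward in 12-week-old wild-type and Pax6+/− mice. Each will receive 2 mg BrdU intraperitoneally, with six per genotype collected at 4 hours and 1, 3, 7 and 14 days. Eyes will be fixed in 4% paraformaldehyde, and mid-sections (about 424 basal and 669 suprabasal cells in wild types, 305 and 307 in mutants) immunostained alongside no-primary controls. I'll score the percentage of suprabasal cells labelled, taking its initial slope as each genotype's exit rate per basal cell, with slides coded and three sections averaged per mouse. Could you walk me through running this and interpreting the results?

Change the readout to labelled suprabasal cells per basal cell, because your percentage would make mutants look roughly 1.6 times faster even with identical exit rates.

Wild types have about 1.58 suprabasal cells per basal cell (669/424), and mutants about 1.01 (307/305). If ten labelled cells moved up per hundred basal cells in each, you would score 6.3% in wild types and 9.9% in mutants. Coding slides and averaging sections cannot remove that bias.

Keep your injections, collections and staining, injecting at a consistent time of day. Count labelled and total cells in both compartments, treating each mouse as one replicate. The 4-hour group gives starting basal labelling. Estimate the slope from there through days 1 and 3, provided the rise is still roughly linear, and test the genotype-by-time interaction. Days 7 and 14 increasingly reflect shedding and label dilution.

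Also divide each slope by that genotype's starting basal labelling fraction, since labelling more cells produces more labelled arrivals. A mutant slope that remains steeper supports earlier departure from the basal layer.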